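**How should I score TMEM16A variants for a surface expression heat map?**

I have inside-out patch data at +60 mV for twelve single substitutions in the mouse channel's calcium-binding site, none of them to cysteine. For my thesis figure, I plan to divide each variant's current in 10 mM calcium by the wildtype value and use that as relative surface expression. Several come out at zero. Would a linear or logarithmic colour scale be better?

Binding-site mutations weaken different activators unequally, so the strongest on wildtype can fail on a variant. Your zeros may therefore hide surface channels. Retest with the least affected activator, cadmium. Despite its thousandfold disadvantage on wildtype, it can open variants unresponsive to 10 mM calcium or strontium, including those without cysteine substitutions. Perfuse 10 mM CdCl₂ last, without chelators, and verify reversibility and blank untransfected controls. Then replace the colour scale with "functional channels detected" or "undetermined." Cadmium may not saturate, so its amplitude cannot be read as expression either.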